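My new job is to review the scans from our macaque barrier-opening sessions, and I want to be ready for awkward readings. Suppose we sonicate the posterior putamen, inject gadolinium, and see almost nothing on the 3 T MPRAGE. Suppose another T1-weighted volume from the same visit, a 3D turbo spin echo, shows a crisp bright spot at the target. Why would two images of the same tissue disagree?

This is something that can happen in macaque deep gray matter: an opening that barely shows on MPRAGE can stand out on variable-flip-angle turbo spin echo, or T1-SPACE. I shouldn't call the sonication a failure.

I can't give a settled reason, though. Turbo spin echo darkens flowing blood, and that might make escaped gadolinium easier to distinguish from circulating gadolinium. It might instead respond more strongly to small amounts in tissue. My two scans would also have different delays after injection, which could matter.

First I'd register the spot to the anatomy and examine it in three planes and against the opposite putamen, since a slow vein can remain bright.

The advantage isn't consistent across labs, so I'd then acquire both sequences in two to four upcoming sessions, using TR 700 ms and TE 6.4 ms for SPACE. I'd match resolution, keep durations similar and swap the order, scoring target-versus-mirror contrast-to-noise, blinded outlines and false spots. If order decides the winner, I'll equalize the delays and repeat. I'll move our outlining to SPACE only if it leads in both positions.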